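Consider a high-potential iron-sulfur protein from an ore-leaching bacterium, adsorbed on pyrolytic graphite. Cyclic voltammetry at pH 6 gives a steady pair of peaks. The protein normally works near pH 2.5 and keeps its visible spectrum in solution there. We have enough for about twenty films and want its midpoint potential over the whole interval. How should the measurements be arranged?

A baseline-subtracted peak area, divided by scan rate, gives the charge Q = nFAΓf. Here n is electrons per molecule, F is the Faraday constant, A is electrode area, Γ is protein coverage and f is the electroactive fraction.

Solution stability does not fix f. Acid can drive it irreversibly towards zero on an electrode, probably by distorting adsorbed protein. One film carried through every buffer would pass that loss to all later readings. The evidence is limited and some proteins are unaffected, so the threshold must be measured.

After an excursion and return, at the same scan rate, n, F and A cancel:

R = Q(final)/Q(initial) = (Γf)(final)/(Γf)(initial).

The procedure follows from this ratio.

1. Because f may never recover, collect essential data at pH 6 first.
2. Descend in small steps, with a fresh film for each, returning to pH 6 to obtain R. Handling also lowers Γ, so compare with identical swaps at constant pH. The usable range ends where R falls clearly below that control.
3. Take no midpoint from a collapsed wave, whose remnant may be unrepresentative, and never reuse an unrecovered film.
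4. Since R cannot identify the cause, check circular dichroism and visible absorption in solution at the failing pH. Repeat under a dialysis membrane to prevent escape, and add salt to test reversible electrostatics. Continued loss with intact spectra points to the surface.
5. Separate Γ from f by surface infrared spectroscopy. Retained amide bands without a wave indicate inactive protein. Shifts can also reflect orientation, so read them alongside electroactivity.
6. Below the limit, try preincubating with an equimolar surface-tolerant redox partner, trapping both under the membrane and scanning near 2 mV/s, since fast scans can hide mediation. Check each protein alone, a non-partner and a redox-inactive variant. The mediated peak's position depends on kinetics and supplies no midpoint.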